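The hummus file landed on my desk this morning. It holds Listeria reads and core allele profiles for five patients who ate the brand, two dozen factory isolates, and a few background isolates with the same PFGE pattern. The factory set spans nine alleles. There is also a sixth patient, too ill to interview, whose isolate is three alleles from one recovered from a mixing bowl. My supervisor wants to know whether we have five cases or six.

Most people would note that three is under seven and write down six cases. I'm tempted too. But the factory's own isolates reach nine apart, and a cousin from some other producer could easily sit at three. UPGMA might just repeat the error, since its equal-rate assumption lets near outsiders join before far-flung members.

So my real question is whether patient six descends from the outbreak's common ancestor. I'll take combined assembly-based and assembly-free calls, as the latter alone may lose the scant core signal, and drop missing loci pairwise. I'll fetch an outgroup of the same sequence type with another pattern and use it to root a neighbor-joining tree. Falling within the clade of factory isolates and exposed patients earns a provisional yes.

That tree isn't proven infallible, so the background isolates had better come out separately. Either way, I'll run whole-genome MLST for confirmation, note any variants dividing this patient from every member, and look at conflicting reads. I'll also ask whether the family has shopping receipts.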